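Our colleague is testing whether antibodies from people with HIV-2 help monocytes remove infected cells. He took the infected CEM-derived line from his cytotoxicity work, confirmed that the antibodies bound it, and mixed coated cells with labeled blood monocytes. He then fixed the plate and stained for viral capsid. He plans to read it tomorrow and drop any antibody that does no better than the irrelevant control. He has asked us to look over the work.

No antibody should be dropped on the strength of this plate. Binding and cytotoxicity show that the line can be recognized and killed, but neither shows that a monocyte can swallow it. CEM cells are the larger of the two, and that probably prevents engulfment. The titration may well lie flat at background even for good antibodies, and a higher infection rate is unlikely to rescue it.

The essential change is to use primary CD4+ T cells, which are smaller. He should repeat the work as follows.

1. Enrich the T cells from blood by negative selection and give them 48 hours with phytohemagglutinin. Collect them three to four days after infection. A culture with 10–40% of live cells positive for capsid should be adequate.
2. Dispense 30,000 per well and coat for 30 minutes at 37°C, beginning with 0.05–1 µg/mL antibody. Include wells with a matched irrelevant isotype and wells without antibody.
3. Add 90,000 dye-labeled monocytes and allow three hours. Stopping before two may miss the response. Refine dose and duration in a small pilot.
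4. Wash and stain surface CD3. Then fix, permeabilize and stain with a capsid reagent verified for HIV-2.
5. Draw the capsid gate from the wells without antibody. Among dye-positive cells, take the percentage positive with test antibody and subtract the percentage positive with irrelevant antibody.
6. Confirm that positive monocytes lack surface CD3, since attached targets also carry capsid. Use imaging if whole cells must be distinguished from fragments.

He should expect only a minority of monocytes to respond, even to a good antibody.

This advice rests on limited HIV-1 evidence, reports from different groups conflict, and size remains only the likely cause. He should therefore put both target types on the repeat plate, using the same monocytes and, if available, a known active antibody. His cytotoxicity work can continue with the line.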